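A genome analyst would naturally assume that a database listing a gene will find it. Yet a standard screen can miss the marker *ail* in every *Yersinia enterocolitica* genome that carries it, while finding a related species' copy. The stored version is probably too different to register as a match.

People measuring DNA put similar trust in fluorescent dyes. But the DNA of phage T4 carries sugars that probably interfere with the dye, so stocks read low and too much goes into sequencing pools. Both tools look healthy on familiar material while under-reporting a variant.

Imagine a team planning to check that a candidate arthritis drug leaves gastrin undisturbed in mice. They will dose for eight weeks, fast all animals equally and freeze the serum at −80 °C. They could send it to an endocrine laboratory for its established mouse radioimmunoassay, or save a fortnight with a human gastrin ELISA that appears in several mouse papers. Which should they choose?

The quicker route carries a detector across a species boundary, where the feature it recognises may differ. Human gastrin corresponds to the stored gene or ordinary DNA, and mouse gastrin to the variant. A drug that raises the hormone could therefore be wrongly cleared.

The radioimmunoassay is the better choice. A human ELISA can miss well-established gastrin elevations in mice despite its publication record. The evidence concerns just one kit, and low sensitivity or serum background could also explain it.

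If the team still prefers the ELISA, spike and dilution checks need a biological companion: sera from perhaps four mice with known high gastrin, beside four matched normals. Unless those groups separate by about the expected amount, the study samples should go for radioimmunoassay.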